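Just 50 mM salt, my dear colleague, can be too much for two proteins that cling by opposite charges. It weakens their attraction while a gel filtration column draws them apart, so partners that function together in culture medium emerge separately. Any method that separates before it measures can hide a weak partnership, which brings me to your proposal.

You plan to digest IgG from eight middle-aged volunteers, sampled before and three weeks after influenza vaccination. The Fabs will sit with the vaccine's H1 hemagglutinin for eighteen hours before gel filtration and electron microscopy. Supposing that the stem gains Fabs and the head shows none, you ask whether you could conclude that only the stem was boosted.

You too would be inferring absence after a separation, when anything that lets go has little chance to rebind. Your fragile pair is the vaccine antigen and a Fab originally raised against an earlier strain. Their contact might recall a memory cell, which has many receptors, yet probably would not last through your column. At a dissociation rate of 0.001 per second, only 17% of complexes survive thirty minutes. You could wrongly dismiss a head response.

Nothing here points to salt, so I would change the antigen. Though evidence is slender, recalled Fabs can be visible on an older strain when the vaccine strain shows nothing. Express H1 from your volunteers' childhood and early adulthood, and map both bleeds against each separately, beside the vaccine H1. You need the early bleed to distinguish a boost from standing immunity. If the head remains bare throughout, write that head responses were undetected.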